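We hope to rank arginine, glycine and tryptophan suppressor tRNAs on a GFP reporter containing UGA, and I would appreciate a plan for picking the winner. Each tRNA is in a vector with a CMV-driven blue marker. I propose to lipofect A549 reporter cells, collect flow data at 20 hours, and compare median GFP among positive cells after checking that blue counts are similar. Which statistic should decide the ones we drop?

The number of cells that respond and the brightness of those responders are different measurements, and one can collapse while the other holds. In lipofected A549 cells, a Pol II marker on a suppressor plasmid sharply cuts the responding fraction. With CMV at 20 hours, responder brightness and marker counts nevertheless look normal. Your checks would miss that loss, and a useful tRNA could appear to work only rarely.

Pair each of the three constructs with its own version lacking the blue cassette. Use the same copy number across all six, adding promoterless filler to a common DNA total. At 20 hours, calculate the percentage of all live cells that are GFP-positive. Compare within each pair to see what the marker costs before comparing across tRNAs.

Where marked constructs come up short, try moving blue to a co-transfected plasmid first. Whether that recovers activity is unsettled, so check it against the marker-free wells.

Make your shortlist from the marker-free responding percentages across independent transfections, with brightness reported alongside.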